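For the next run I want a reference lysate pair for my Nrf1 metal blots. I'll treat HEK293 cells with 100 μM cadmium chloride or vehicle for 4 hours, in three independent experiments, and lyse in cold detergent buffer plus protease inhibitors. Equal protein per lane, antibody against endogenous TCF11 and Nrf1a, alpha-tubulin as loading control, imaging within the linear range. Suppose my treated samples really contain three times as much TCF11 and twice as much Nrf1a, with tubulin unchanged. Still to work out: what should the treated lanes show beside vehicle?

I'm starting from a real threefold and twofold increase, so what I need to check is whether anything between the dish and the image would distort those ratios.

My first thought is recovery. Nrf1 begins in the ER membrane, and its processed forms move to the nucleus, so a very mild lysis could leave some induced protein in the pellet. To erase a twofold increase, though, recovery from treated cells would have to fall to half that from vehicle. Detergent releases the membrane forms well, an ordinary whole-cell buffer also recovers much of the nuclear pool, and prompt cold handling with inhibitors limits degradation. Nothing here suggests such a large selective loss.

Then I wonder about band assignment. TCF11 is only slightly longer than Nrf1a, and both have glycosylated, deglycosylated and cleaved forms. Cadmium could shift signal among them, which would matter if I measured one narrow slice of the lane. It wouldn't remove the overall increase, provided the antibody's epitope is retained. If the isoforms overlap, their combined signal should simply rise by between two- and threefold. With equal loading, unchanged tubulin and both lanes in the linear range, I have no reason to expect much compression of the ratios.

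So I expect the cadmium lanes to show a TCF11 band about three times as intense as vehicle and a slightly faster-running Nrf1a band about twice as intense, with matching alpha-tubulin bands. After normalising to tubulin and setting vehicle to 1, that gives roughly 3 and 2, with ordinary blot scatter across the three experiments. The lysates should make a suitable reference pair, and I'd freeze them in single-use aliquots.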